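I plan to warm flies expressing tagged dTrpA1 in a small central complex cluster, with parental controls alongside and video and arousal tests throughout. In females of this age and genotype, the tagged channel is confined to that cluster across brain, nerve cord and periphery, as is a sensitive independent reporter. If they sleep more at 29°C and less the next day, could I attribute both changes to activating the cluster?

Heat alone might shift sleep, but your parental controls cover that.

You are letting a driver define a cell type, which misleads when it also captures unexamined cells. In at least one other brain line, the later sleep loss depends on a separate population, probably in the ventral nerve cord, so one normally adds tsh-Gal80 and retests each phase. That problem requires the channel to be present outside the target, and yours is absent there.

So yes, go ahead with your cross. For each phase, subtract baseline sleep and then the controls' change. If both effects hold, both follow from activating the cluster, which is consistent with homeostasis without proving it.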